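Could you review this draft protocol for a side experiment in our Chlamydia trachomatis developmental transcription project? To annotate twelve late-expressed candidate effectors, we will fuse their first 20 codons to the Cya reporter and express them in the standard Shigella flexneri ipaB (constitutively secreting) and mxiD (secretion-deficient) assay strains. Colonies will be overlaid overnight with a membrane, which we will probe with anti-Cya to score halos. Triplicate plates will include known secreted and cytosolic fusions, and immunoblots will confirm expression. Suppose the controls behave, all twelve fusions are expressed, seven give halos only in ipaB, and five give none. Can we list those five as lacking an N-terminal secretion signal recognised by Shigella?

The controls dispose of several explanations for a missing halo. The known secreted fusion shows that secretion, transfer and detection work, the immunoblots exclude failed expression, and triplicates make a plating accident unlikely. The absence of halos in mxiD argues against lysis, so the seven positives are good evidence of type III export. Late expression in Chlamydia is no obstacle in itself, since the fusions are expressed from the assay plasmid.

The negatives depend on something further: would every secreted fusion make a halo? The immunoblots measure production, and the positive control shows that one substrate clears the detection threshold. Neither locates that threshold, and triplicates would reproduce a shortfall in sensitivity faithfully.

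That leaves a gap of unknown size. It appears from a small amount of earlier experimental data, and not from anything in these results, that colony blots can miss a substantial share of the signals that liquid cultures reveal.

Given that risk, keep the five unresolved and grow each in liquid in both ipaB and mxiD. Blot the pellets and concentrated supernatants for Cya, with a cytosolic protein as the lysis control and native IpaD as the secretion control. Read each supernatant band against its own pellet, allowing for the concentration factor, since a faint band from a very highly expressed fusion is not enough to establish a signal. Those with a clear secreted fraction only in ipaB join the seven positives. Those that remain essentially confined to the pellet, with both controls behaving, can be recorded as showing no signal in their first 20 residues.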